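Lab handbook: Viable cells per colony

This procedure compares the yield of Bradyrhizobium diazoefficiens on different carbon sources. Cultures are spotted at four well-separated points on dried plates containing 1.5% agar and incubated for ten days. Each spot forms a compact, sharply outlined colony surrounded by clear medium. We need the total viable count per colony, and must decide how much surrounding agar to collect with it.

Large unseen populations beyond a colony's edge depend on cells being able to swim through the gel. In soft agar, this organism can reach roughly 10⁷ CFU/ml in clear medium 4 mm out. These plates contain 1.5% agar, which is too firm for swimming, so the visible outline is a suitable harvesting guide and no outward transect is needed.

1. Cut out the whole colony with a margin of about 1 mm, so that its rim is recovered intact.
2. Transfer it to 1 ml of sterile diluent and vortex until dispersed, because clumps lower the count.
3. Prepare tenfold dilutions through 10⁻⁸, since yields may differ widely among carbon sources.
4. Plate three 20 µl drops of each dilution to average out pipetting variation, and allow about five days for this slow grower.
5. Divide the mean count by (0.02 ml × dilution of the suspension), then multiply by the suspension volume to obtain CFU per colony.
6. Compare carbon sources using replicate plates, because colonies sharing a plate are not independent.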